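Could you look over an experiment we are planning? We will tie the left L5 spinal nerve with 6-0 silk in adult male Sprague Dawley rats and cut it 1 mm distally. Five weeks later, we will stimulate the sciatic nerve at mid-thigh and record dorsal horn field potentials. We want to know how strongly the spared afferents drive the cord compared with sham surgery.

Just before recording, free the L5 stump and all regrowth, and re-cut them at the original injury site. Cut L5 axons grow around the ligature and rejoin the sciatic nerve, conducting by two weeks and reaching the paw by three to four. At five weeks, your stimulus would therefore recruit regenerated afferents along with spared ones.

Use a dissecting microscope, since the strand leaving the ventral side, just proximal to the suture, is easily missed. Re-cutting abolishes evoked L5 responses, so measure spared drive from the potentials collected afterward.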